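Dear student,

A clear halo on milk agar shows that a Pseudomonas colony secretes a protease, and such colonies get counted as cooperators. But growth on milk protein takes a second secreted enzyme too. Some mutants make perfect halos while borrowing that enzyme from their neighbours.

Likewise, worms lacking the gene rskn-1 show extra activated kinase in part of the gonad, yet behave in crosses as though signalling were weakened, possibly because the missing protein helps relay the message. Both tests stop short of the outcome, and so flatter it. Now to your plan.

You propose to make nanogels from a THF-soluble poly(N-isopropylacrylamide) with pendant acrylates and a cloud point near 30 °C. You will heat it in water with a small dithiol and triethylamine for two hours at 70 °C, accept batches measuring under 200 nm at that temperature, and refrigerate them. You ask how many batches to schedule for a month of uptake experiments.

Your acceptance test also stops short. Small size is your halo, and crosslinking is the second enzyme that nobody has assayed. Heat gathers these chains whether or not they bond, so you could accept every batch and find only polymer solution in the refrigerator.

The biology can't tell us whether that will happen. However, an acrylated oligo(ethylene glycol) methacrylate polymer treated your way gives small aggregates that dissolve on cooling, probably because the collapsing chains leave the reagents in the water. For your polymer this is a suspicion, so run a pilot before counting batches.

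Alongside your recipe, dissolve the polymer at about 0.5 mg/mL in THF, together with dithiol at one thiol per acrylate and catalytic triethylamine. Promptly drip this into three volumes of vigorously stirred water at 70 °C, vented in the hood, and hold for two hours. Measure size and scattering intensity hot, cold and reheated. Real nanogels should swell and shrink back, whereas loose aggregates should vanish. Schedule your replicates with a route whose particles survive the cold.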